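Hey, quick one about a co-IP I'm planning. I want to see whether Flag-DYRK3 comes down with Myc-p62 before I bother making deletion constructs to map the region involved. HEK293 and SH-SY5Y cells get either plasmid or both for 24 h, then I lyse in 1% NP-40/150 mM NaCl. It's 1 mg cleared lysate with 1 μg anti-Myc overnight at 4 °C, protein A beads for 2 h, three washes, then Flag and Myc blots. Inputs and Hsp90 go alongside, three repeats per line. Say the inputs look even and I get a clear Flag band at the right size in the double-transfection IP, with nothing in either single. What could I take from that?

Let's sketch the three IP lanes and ask what else could put a Flag band in the double. DYRK3 might stick to the beads or antibody, or come down with endogenous c-Myc. But our Flag-only lane has the same beads, antibody and, given even inputs, the same amount of DYRK3. Background would have to be strong in one lane and absent from the other, so that explanation fails. Likewise, antibody heavy chain would appear in every IP, and Flag antibody cross-reacting with concentrated p62 would show in the Myc-only lane.

Next we consider p62 itself. It oligomerises and collects ubiquitinated proteins, so overexpressed DYRK3 could be travelling as cargo or through a bridging partner. Clearing the lysate removes large aggregates, which makes bulk trapping less likely, but soluble complexes remain. That matters if we claim direct binding. It doesn't undermine the narrower question of whether the two come down together, and the deletions will help us explore it.

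So, provided the Myc blot confirms p62 recovery, we can conclude that Flag-DYRK3 associates with Myc-p62 in lysates of co-transfected cells, in each line that shows the pattern. We haven't established direct contact or association at endogenous levels, but we have a sound reason to make the deletion constructs. When we map, we should compare recovered DYRK3 with the amount of each p62 fragment pulled down, remembering that loss on deleting PB1 could reflect lost oligomerisation, while loss on deleting UBA could point to ubiquitin-mediated binding.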